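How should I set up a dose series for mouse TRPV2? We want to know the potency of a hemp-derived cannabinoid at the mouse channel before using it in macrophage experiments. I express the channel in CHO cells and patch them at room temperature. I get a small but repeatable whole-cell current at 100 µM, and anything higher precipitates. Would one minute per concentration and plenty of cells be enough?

The size of a TRPV2 response and its speed are separate problems. In the rat channel, prior heat activation greatly enlarges responses to a weak agonist, yet at room temperature they can remain far from steady state after minutes. Averaging more one-minute readings will not remove that bias. The remedy is to prime with heat and then record warm.

Support for this is thin and comes from rat TRPV2, so first confirm that your mouse construct activates with heat and gives a steady baseline afterward.

1. Prepare calcium-free solutions with 5 mM EGTA in the bath and 10 mM in the pipette. Take a fresh coverslip for every cell, since heating reaches the neighbors.
2. Break in at 25 °C and clamp at −70 mV with no agonist present.
3. Heat once to roughly 60 °C at 5 °C/s. For rat channels, inward current should rise sharply around 55 °C. Do not count on 2-APB to replace this step.
4. Lower the perfusate to 42 °C and leave it there throughout dosing. This is what brings plateaus within reach, although 42 °C is not a proven optimum.
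5. Switch to holding at 0 mV, run ramps from −100 to +100 mV at 0.4 V/s every second, and collect a stable baseline.
6. Give 10, 30, 60 and 100 µM, letting each response finish rising. Add concentrations where the response changes most.
7. Heat vehicle-treated and untransfected cells identically to expose drift and leak.

Subtract the primed warm baseline and fit I = Imax/[1 + (EC50/c)^h] separately at −100 and +100 mV. Here c is concentration and h is the Hill coefficient. Four points barely constrain three parameters, so a curve still rising steeply leaves the EC50 unresolved. Otherwise, call it an apparent value for heat-primed channels at 42 °C, which may differ from potency in your macrophages.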